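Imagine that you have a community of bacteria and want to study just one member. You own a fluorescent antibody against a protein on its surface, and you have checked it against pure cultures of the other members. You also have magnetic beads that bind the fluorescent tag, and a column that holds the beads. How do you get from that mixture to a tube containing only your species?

Most people would label, capture and wash. But the magnet holds whatever is attached to a labelled cell, and bacteria stick to one another, apparently through surface proteins. Rinsing leaves these passengers aboard. Your cytometer can miss them too, because it scores a mixed clump as one positive event.

So we add a protease, and its place in the sequence matters. Bind the antibody first and the beads second. Wash, and take off all the liquid, because leftover serum blocks trypsin. Now give the cells 15 minutes at 37 °C in about 500 µL of 0.25% trypsin-EDTA. Only then do you load the column, wash three times and elute outside the magnet.

Surely that destroys the label? In fact, the passengers can come off while the target stays fluorescent and magnetic. Support for this is narrow, and rare targets are untested. With any new antigen, therefore, run digested and undigested halves, examine the bound and unbound fractions, and cut the time if yield falls. Finally, plate and sequence what you collected.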